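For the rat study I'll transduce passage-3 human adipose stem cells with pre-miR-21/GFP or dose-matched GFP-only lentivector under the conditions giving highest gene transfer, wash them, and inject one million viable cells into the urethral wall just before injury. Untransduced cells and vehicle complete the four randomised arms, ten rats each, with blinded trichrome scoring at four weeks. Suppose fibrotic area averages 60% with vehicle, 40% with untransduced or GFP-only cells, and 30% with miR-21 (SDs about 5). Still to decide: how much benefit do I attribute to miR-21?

A transduced stem cell spends hours taking up concentrated vector, integrates it and begins expressing GFP. It is then washed, detached, held in suspension and pushed through a needle. Conditions chosen for maximum gene transfer could leave it alive at counting but too stressed to work. However, the GFP-only cell makes the same journey at the same vector dose and performs as well as an untransduced cell, at 40% fibrosis. For miR-21 merely to be repairing transduction damage, that damage would have to cost about ten points, whereas the observed cost is zero, give or take roughly five.

Within minutes of arrival, the cell finds itself in injured tissue, where inflammation and poor oxygen supply build over hours. It probably secretes protective factors for days and may be gone by four weeks. That loss does not undermine the measurement, because the scar records its earlier influence. Extra miR-21 might prolong its survival or change its secretions, and either would be a real benefit of the modification.

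The benefit attributable to miR-21 is therefore the difference from GFP-only cells: about 10 percentage points of fibrotic area, or a 25% relative reduction. With ten rats per arm and SDs of 5, the standard error is about 2.2, giving a 95% confidence interval of roughly 5 to 15 points. Of the total 30-point improvement over vehicle, the cells alone provide 20, and miR-21 overexpression adds the remaining third.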